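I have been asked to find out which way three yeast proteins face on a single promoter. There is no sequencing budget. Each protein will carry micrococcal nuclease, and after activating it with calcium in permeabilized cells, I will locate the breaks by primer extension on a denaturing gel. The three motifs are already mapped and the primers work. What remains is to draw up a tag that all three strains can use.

I want crisp bands, but an eight-residue tether might leave them just as broad or erase them, probably by keeping the enzyme out of reach. A gel readout cannot change that geometry. I will use about 33 residues, with 3×FLAG inside the spacer, and pursue one-sided cutting by tagging whichever end sits closest to DNA. That length is only a working default, so any shorter version gets a lane beside it. I will read position and direction at about 30 seconds, and verify late bands lacking good motifs by another assay.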